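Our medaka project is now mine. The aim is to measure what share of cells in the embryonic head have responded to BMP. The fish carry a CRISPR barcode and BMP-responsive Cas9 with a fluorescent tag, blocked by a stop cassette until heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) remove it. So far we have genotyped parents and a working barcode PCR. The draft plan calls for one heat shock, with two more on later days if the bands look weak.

An unedited barcode could mean either no BMP response or no excision, so I need excision to be as complete as possible. The draft is unlikely to achieve that. A shock probably makes CreERT2 for only a short while, and a couple of distant repeats add little. In zebrafish, the choice between sparse shocks and dense pulsing can mean editing about a fifth of barcodes or most of them. I want many mild pulses with the drug always there.

I'll start from the zebrafish recipe.

1. I give an initial 35 minutes at 37°C at 8 hours post-fertilization, followed by a night in 10 µM 4-OHT at 28.5°C.
2. At 24 hours, I distribute carriers into PCR tubes, one apiece, in 100 µl of medium containing 10 µM 4-OHT.
3. I set the thermocycler for 16 cycles, each with 25 minutes at 37°C and 45 minutes of recovery at 28.5°C, leaving the lid unheated. After cycle four, I change to fresh drug.
4. At roughly 48 hours, I return the embryos to dishes for four final hours in 10 µM 4-OHT at 28.5°C.
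5. I wash them, raise the fluorescent ones, and later amplify and sequence head barcodes.

Support for this is slim even in zebrafish, and I can't assume it transfers. Medaka develop more slowly, so I'll adjust the starting times by stage and check that 37°C activates our promoter. My pilot needs single-shock siblings, cycled siblings without drug, and survival counts through hatching. Blocking BMP for the whole induction will test specificity, while the fluorescence will indicate how long recording continues.

The price is bigger deletions. I'll avoid a cleanup that discards short fragments and state how many reads fail to map. Identical edits can also arise independently, which is tolerable because I am only scoring whether each barcode was edited.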